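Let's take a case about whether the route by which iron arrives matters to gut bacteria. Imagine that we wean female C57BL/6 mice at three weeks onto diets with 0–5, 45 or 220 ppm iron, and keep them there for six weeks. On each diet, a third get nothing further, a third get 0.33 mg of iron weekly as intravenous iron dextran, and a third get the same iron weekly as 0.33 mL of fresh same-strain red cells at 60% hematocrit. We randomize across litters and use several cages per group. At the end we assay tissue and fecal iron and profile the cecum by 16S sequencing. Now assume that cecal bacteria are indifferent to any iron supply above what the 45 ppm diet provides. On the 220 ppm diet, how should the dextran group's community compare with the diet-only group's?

A mouse eating roughly 3 g daily takes in about 0.66 mg of iron at 220 ppm, against 0.14 mg at 45 ppm. Most goes unabsorbed, so the cecum on the richer diet is already well beyond the assumed threshold. Intravenous iron would raise hepcidin, reduce absorption and perhaps add a little iron through bile and shed cells. All of these increase luminal supply, to which the bacteria are assumed indifferent.

A difference would therefore need another route, such as liver injury or inflammation altering bile acids or mucosal defences. Each dose is roughly 15 to 35 mg/kg as the mice grow, totalling about 2 mg. That will enlarge iron stores, but injury in mice generally takes cumulative doses many times higher, and iron dextran is taken up by macrophages and released slowly. The carrier is also distinct from the dextran sulfate used to induce colitis. Toxicity sufficient to reshape the community is unlikely.

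On the 220 ppm diet, the dextran group's cecal community should therefore be essentially indistinguishable from the diet-only group's in composition and diversity, apart from ordinary cage variation. Liver and spleen iron should be clearly higher, while fecal iron should be similar or only slightly raised.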